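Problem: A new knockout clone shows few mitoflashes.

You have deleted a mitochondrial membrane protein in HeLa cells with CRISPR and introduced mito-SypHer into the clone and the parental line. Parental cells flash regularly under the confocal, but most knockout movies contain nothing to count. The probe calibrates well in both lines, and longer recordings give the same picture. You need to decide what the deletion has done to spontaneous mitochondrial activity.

The clone may have stopped depolarizing, or it may depolarize as usual without the matrix alkalinization that appears as a flash. SypHer looks the same either way. Testing TMRM in a separate dish cannot show which depolarizations flash, so record both probes in each cell and let TMRM define the events.

1. Begin with 4 nM TMRM at 37°C. Acquire 488 nm and 561 nm channels concurrently, at no less than one frame per second.
2. Make sure both lines have polarized mitochondria with ample TMRM signal, and that SypHer is in the matrix with room to brighten.
3. With SypHer hidden, list all abrupt TMRM losses that recover. Derive the cutoff from your baseline noise, as there is no universal value. A region that dims in unison counts once.
4. Reveal SypHer and discard events where the mitochondrion left focus.
5. Label an event coupled if SypHer climbs above noise in that region within about one frame of onset. Expect a peak near two seconds and a duration near eight. Potential may recover later.
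6. For each cell, divide depolarizations by minutes recorded to get frequency, and coupled events by all depolarizations to get coupling. A cell with none contributes zero frequency and no coupling value.
7. Accumulate roughly 60–200 depolarizations per line in three or more experiments, and compare each measure separately. Reduced frequency indicates impaired initiation. Reduced coupling indicates an undetectable pH response, without revealing its molecular cause.
8. Put the protein back and measure both again, allowing for incomplete rescue. Examine cell health too, because apoptotic stress weakens coupling even before cytochrome c release.

Findings from other labs are mixed, and this may not apply to every culture. Check that untreated parental coupling is around 90% or higher. If it falls well short, review signal quality and cell condition before interpreting the clone.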